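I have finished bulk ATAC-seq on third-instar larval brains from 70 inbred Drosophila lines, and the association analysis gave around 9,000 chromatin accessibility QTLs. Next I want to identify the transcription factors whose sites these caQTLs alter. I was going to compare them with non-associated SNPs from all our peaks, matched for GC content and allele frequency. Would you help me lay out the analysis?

Keep that comparison for factors that work throughout the brain, but make your main analysis a separate test within each cell type's open regions. Your samples mix neuroblasts, neurons and glia. A glial factor affects a small share of peaks, and its signal gets lost among other cells' caQTLs and motif matches that do nothing. Matching the controls leaves that dilution intact.

First, find single-cell ATAC data from third-instar brains. The flies need not belong to your panel, as the data only tell you where each cell type's chromatin is open.

Second, fit a topic model, which handles the gradual transition from neuroblast to neuron. Threshold each topic's region probabilities and verify that the retained regions are open in the right cells. Remove batch topics and treat generally accessible regions as separate sets.

Third, for each set, select the caQTLs inside it and the tested, non-associated SNPs **also inside it**. Take the most care here. Glial regions are naturally rich in glial motifs, so brain-wide controls could produce enrichment without any genetic effect.

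Fourth, compute delta = score(more accessible allele) − score(less accessible allele). Treat |delta| > 2 as disruption, and repeat with neighboring thresholds to suit your scale.

Fifth, run Fisher's exact test on caQTL or control by disrupted or intact. Adjust across every motif and set together, and collapse similar motifs. Expect modest significance, sometimes from only a few dozen variants, so look at counts before filtering.

Sixth, sum each motif's deltas over the set's caQTLs. Positive sums point to opening and negative sums to closing.

Finally, gather all caQTLs altering a hit motif and check that their regions open preferentially in cells expressing the candidate factor. Confirm important candidates by binding assays or knockdown.

This cannot rescue caQTLs that bulk mapping missed. Evidence on the size of the gain is thin, so judge it against your matched pooled test.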